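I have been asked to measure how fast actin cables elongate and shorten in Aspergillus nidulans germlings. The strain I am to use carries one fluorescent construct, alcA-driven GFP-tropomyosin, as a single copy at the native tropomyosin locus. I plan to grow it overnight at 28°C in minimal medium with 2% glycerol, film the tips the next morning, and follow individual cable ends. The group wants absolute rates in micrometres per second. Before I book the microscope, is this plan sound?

The carbon source deserves a moment's thought, because it sets how much probe the cells make, and any actin-binding probe can disturb actin at a high dose.

When does glycerol cause trouble? With ectopically integrated, alcA-driven Lifeact, derepression alone can supply enough probe to stabilize cables and slow them about sixfold, even while colonies reach their normal size. If I had that kind of strain, I would start with 2% threonine plus 0.01% glucose to bring expression down.

My marker, though, is tropomyosin, in one copy at its own locus. For that arrangement, glycerol gives expression matching the native promoter, so I have no excess to correct. Borrowing the Lifeact medium would actually spoil the experiment, since GFP-tropomyosin shows no clear cables in it.

What remains is ordinary care with the movies. A frame every 100–200 ms for 30–60 s is workable. I should measure only cables that stay in focus, because an end drifting out of the plane can look like shortening.

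I will book the session and grow the germlings on 2% glycerol as planned.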